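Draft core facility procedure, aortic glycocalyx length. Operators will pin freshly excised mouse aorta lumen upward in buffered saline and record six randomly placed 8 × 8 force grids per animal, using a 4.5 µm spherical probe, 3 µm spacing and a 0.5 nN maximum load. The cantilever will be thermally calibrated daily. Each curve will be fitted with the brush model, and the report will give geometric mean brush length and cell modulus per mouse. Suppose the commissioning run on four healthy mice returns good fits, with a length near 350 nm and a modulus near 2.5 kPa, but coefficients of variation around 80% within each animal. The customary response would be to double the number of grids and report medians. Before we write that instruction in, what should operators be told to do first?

More grids will help if we are sampling one broad population, so we should ask what else could produce an 80% spread. Calibration error would shift a whole day's curves together. Neighbouring indentations could disturb each other, but at this load and modulus we indent the cell only about 0.2 µm, with a contact much narrower than the 3 µm spacing. Neither explains much.

The saline keeps the tissue wet, but it also washes out plasma proteins that support the glycocalyx, and the probe can collect shed material. Both are risks, and both should appear as drift or a step with acquisition order. The pins hold the vessel flat but can stretch or strip endothelium, which should give unusual patches or whole grids.

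Then we have the surface itself. Each grid spans 21 µm, so we cross cell centres, junctions and possibly areas with little glycocalyx. The membrane beneath the coat has folds and protrusions of its own, which the model can fit as a short brush. Good fits therefore don't tell us that every curve measured glycocalyx. If we are mixing coated and bare sites, 350 nm may describe neither, and a median would confuse loss of coverage with shortening, however many grids we collected. We can look for this without another mouse.

We should tell operators first to plot the existing curves for each animal as histograms of log length and as paired length and modulus maps, labelled in acquisition order. Distinct, spatially coherent populations should be reported separately with their proportions, while drift means correcting the bath or probe handling. Extra grids are warranted only if a single stable population leaves the animal's mean too imprecise. I am confident in that order of work, although patchy coverage remains a possibility until we see the maps.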